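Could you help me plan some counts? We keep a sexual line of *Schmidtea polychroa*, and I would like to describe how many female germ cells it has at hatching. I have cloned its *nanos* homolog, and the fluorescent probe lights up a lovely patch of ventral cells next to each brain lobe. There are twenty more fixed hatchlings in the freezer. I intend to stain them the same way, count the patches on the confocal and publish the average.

Add a probe for your species' *piwi-1* homolog before using those animals. In newly hatched sexual *S. mediterranea*, over half the *nanos* cells at that site lack *piwi-1* and are probably somatic, so counting the whole patch gives about two and a half times the germ cell number. I don't know whether your species shares this feature, and attractive staining cannot tell you.

Give each probe its own fluorophore and include DAPI. First make sure neoblasts near the patches are clearly *piwi-1* positive. Then step through individual slices, avoiding the eyes, and record each *nanos* cell as having or lacking *piwi-1* around the same nucleus. Publish the double-positive number per hatchling as your germ cell count, with the remainder shown separately.

Also calculate each animal's double-positive fraction. If it stays near one, *nanos* alone will serve at this age. Please don't borrow the *S. mediterranea* correction of 0.4, which is thinly supported even there. Nor would I substitute *klf4l*, which misses almost half the female germ cells in that species' hatchlings.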